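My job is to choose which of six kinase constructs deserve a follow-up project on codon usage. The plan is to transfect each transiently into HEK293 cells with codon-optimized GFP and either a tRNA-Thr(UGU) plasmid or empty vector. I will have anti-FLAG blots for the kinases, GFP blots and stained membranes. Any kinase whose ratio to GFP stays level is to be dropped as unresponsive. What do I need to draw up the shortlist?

I must take GFP out of the denominator before I drop anything. In transiently transfected HEK293 cells, extra tRNA-Thr(UGU) raises codon-optimized GFP protein, although the reporter has almost none of the matching ACA codons. The change in each ratio would be the kinase's fold change divided by GFP's. A kinase that rose as much as GFP would look unresponsive, and I would discard a real candidate.

So I will divide each kinase band by the total protein stain in its lane, then divide the tRNA value by the empty-vector value for that same construct. GFP gets the same calculation and a column of its own, since it is a second result.

The stain tells me how much lysate I loaded, but it does not correct for how much plasmid entered the cells. That calls for averaging independent transfections of every construct. Total protein is also not guaranteed to be untouched by the tRNA, so I will head the column "change per total protein." The kinases that rise reproducibly in that column go on the shortlist.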